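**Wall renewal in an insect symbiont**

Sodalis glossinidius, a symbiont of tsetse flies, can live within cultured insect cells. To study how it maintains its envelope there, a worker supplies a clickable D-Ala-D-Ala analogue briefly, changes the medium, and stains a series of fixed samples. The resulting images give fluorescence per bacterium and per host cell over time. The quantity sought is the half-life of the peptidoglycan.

Removing probe from the medium does not necessarily end labeling inside a cell. Internal stores can feed the wall despite excess unlabeled dipeptide, keeping total fluorescence steady while division dims each bacterium. Fast renewal then passes for stability.

The remedy is to interrupt incorporation. Select a rapidly acting, reversible inhibitor and establish that it prevents labeling during a pulse, including at septa, which MreB inhibitors may spare. Neither β-lactams nor D-cycloserine will serve. Compare inhibited, vehicle and competitor chases at 0, 5, 15, 30, 45 and 60 minutes, and hourly thereafter. Transfer further cultures to plain medium after an hour of inhibition. Relabeling over the following hour identifies stored or recycled probe.

For the inhibited series, fit integrated signal per host cell, less background, to A·exp(−kt) + C. Quote ln(2)/k as a half-life under synthesis arrest, supported by counterstaining, viability measurements and a second compound.

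Evidence beyond *Chlamydia* is thin, and a complete sacculus may turn over slowly. Where inhibited and ordinary chases coincide, the simpler procedure suffices.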